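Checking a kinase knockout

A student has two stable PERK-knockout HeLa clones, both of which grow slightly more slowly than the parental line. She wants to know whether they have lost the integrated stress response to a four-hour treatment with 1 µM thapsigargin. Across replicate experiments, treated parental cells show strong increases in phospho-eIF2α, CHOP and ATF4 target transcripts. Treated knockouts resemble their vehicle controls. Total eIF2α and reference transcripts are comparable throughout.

A negative result is informative when the positive control resembles the effect being sought. That condition can fail when the question concerns faint, long-standing activation in untreated cells. Adaptation may then obscure the conventional markers, and an ATF4 translation reporter with ISRIB reversal and genetic rescue becomes worthwhile.

Here the question concerns four hours of a powerful stressor. The parental lanes display exactly the response whose loss is being tested, so blots and target transcripts are suitable.

Proceed with ordinary quantification. Divide phospho-eIF2α by total eIF2α using unsaturated exposures. Normalize transcripts to stable reference genes, and calculate induction over each line's own vehicle control, using 2^(−ΔΔCt) if amplification efficiencies are near 100%. Compare induction between genotypes, with independent experiments as the replicates. As with any knockout, verify that the protein is absent, and restore it to tie the defect to the intended edit.

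The student can report that both clones lack the robust response that this treatment produces in parental cells. She needs no reporter to support that conclusion.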